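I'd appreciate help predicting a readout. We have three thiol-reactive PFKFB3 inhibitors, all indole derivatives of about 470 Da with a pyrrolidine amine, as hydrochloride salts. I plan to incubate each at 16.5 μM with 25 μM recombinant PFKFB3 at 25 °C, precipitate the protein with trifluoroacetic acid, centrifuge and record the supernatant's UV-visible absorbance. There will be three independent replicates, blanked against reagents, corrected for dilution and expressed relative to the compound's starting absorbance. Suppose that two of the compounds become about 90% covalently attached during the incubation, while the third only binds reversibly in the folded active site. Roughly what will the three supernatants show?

The two covalent compounds should leave roughly 10% of their starting absorbance in the supernatant, and the reversible one should leave close to 100%, perhaps a little less through trapping in the pellet.

Acid unfolds and precipitates the protein. Covalently attached compound goes down with it, leaving only the unreacted tenth, about 1.7 μM before dilution. The reversible inhibitor needs a folded active site, so it is released however tightly it was bound, returning nearly all 16.5 μM to solution.

Could trifluoroacetic acid precipitate the free compounds and mimic attachment? Their concentration is only about 8 μg/mL, and acid keeps the pyrrolidine protonated, which favours solubility. Their salts would have to be exceptionally insoluble to come down at that level.

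Conversely, protein left dissolved would carry attached compound into the supernatant. However, you have roughly 1.5 mg/mL of a large protein, which should aggregate and pellet well at a precipitating concentration of acid. A residue of 1% would retain only about 1% of the compound. Near 280 nm, its own absorbance could lift the readings by several more percentage points, but it would do so in all three samples and would come nowhere near closing a gap of about 90 points.

You should therefore see two strongly depleted supernatants and one that is nearly unchanged.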